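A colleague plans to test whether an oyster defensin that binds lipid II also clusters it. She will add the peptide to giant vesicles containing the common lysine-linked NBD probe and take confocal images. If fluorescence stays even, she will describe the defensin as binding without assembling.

That description could dismiss real assembly. With plectasin, lysine-linked NBD hides clustering that a tail label reveals. Whether this defensin shares the problem is unknown, so even fluorescence needs a follow-up.

She should compare her probe with lipid II labelled at the far end of its isoprenyl tail, both at 0.4 mol% under matched conditions, including untreated vesicles and a teixobactin positive control. Similar clusters with both let her keep her probe. If neither shows any, she needs a dye-free test before excluding assembly. If only the tail probe does, she should confirm without dye and switch.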